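Give a system something it already has, and little will change, however much it depends on that thing. Bacteria need iron, yet an added iron carrier may barely improve growth in medium enriched with casamino acids. That digest can deliver iron itself, through a compound nobody has identified, so the controls are already fed.

Or take dendritic cells, which show protein fragments to T cells. Feeding them one of the body's own proteins sometimes adds little to a self-reactive receptor's response, probably because they were already displaying fragments of the copy they make.

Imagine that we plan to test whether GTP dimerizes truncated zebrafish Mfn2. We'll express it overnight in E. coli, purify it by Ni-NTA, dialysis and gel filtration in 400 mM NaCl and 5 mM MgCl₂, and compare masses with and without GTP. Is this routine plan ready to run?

Once again, our additive has a second source, which could quietly treat the control. Host nucleotide would be our hidden iron carrier, and preformed dimers our high baseline. We might wrongly report that the fish protein ignores GTP.

Truncated human MFN2 purified this way does keep host nucleotide and is mostly dimeric. For zebrafish that is only a suspicion, so run a pilot first. Denature some protein, look for GDP and GTP by HPLC, and measure the untreated mass. If it's empty, proceed. If it's loaded, try the human remedy: no magnesium, 1 M NaCl through lysis and Ni-NTA, and 800 mM in dialysis, with 150 mM KCl and 5 mM MgCl₂ entering only at gel filtration. Then repeat both checks, and make sure that the emptied protein is stable.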